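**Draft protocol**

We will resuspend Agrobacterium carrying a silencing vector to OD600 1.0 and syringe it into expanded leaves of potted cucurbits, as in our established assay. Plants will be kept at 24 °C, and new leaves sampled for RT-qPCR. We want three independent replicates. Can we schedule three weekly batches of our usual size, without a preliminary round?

**Comments**

A schedule resting on one fairly high dose invites a query, because treatments pushed beyond their optimum return less and leave replicates short. This happens when germinated bottle gourd seeds sit for a day in Agrobacterium: OD600 1.0 silences far fewer than 0.4, possibly by stressing the seedlings.

That warning, however, concerns prolonged immersion of seeds. This draft delivers bacteria by syringe to grown leaves, the very use for which 1.0 is customary, and in an assay already established. The seed optimum gives no reason to dilute, enlarge the batches or delay.

1. Grow a fresh culture for each weekly batch.
2. Resuspend to OD600 1.0 and infiltrate as usual, including the normal empty-vector plants.
3. Sample each batch at the same interval, and treat the batches as your three replicates.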